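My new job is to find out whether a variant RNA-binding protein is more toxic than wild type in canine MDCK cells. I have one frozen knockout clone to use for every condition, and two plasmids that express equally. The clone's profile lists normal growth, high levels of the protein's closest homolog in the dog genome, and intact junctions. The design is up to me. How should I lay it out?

Clone-to-clone variation is the standard worry, but every condition will share one clone. What catches my eye is that the knockout leaves a possible substitute behind. Restoring a protein whose work is already being done may amount to an overdose, and then the normal version damages cells as well.

If this homolog regulates the same RNAs, my wild-type control could die alongside the variant, and I'd report no difference where a real one exists. I don't know that it will, and overdose is only a likely explanation for such masking.

I need a layout that can reveal a toxic gain of function even if the paralog makes wild type toxic. That means vector, wild type and variant, each with control or paralog siRNA given the day before. First I'll find a knockdown that cells missing both proteins can tolerate. Then I'll read viability and caspases against each group's own vector wells, check depletion at harvest, and repeat with a second siRNA. The convincing result would be death that persists after depletion only in the variant wells.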